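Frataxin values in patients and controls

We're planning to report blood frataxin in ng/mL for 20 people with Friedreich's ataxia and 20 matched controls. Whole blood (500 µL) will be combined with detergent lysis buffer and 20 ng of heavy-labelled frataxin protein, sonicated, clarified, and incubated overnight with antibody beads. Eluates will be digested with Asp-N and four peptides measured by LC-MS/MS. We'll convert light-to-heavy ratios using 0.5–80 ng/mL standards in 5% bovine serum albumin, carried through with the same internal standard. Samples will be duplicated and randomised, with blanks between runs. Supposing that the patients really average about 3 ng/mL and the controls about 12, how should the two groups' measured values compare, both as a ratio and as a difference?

Let's start with what the instrument sees, which is light peptide relative to heavy peptide. Our 20 ng spike in 500 µL equals 40 ng/mL, so we expect ratios near 0.075 in patients and 0.30 in controls. Both sit comfortably within the calibration range.

What would we see with no frataxin in the blood? Any unlabelled protein in the heavy standard would still give a light signal. At 1%, it would add about 0.4 ng/mL, turning 3 and 12 into 3.4 and 12.4, which shrinks the ratio while preserving the difference. However, our calibrators receive the same spike, so a fitted intercept absorbs that contribution. A spike-only albumin blank will show its size and any background from the albumin itself.

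Could blood hide signal that albumin does not? It may reduce capture, digestion or ionisation, but the heavy protein goes through those steps alongside the native protein, so shared losses cancel. An interfering ion would have to survive immunocapture and match both retention time and transitions, and it is unlikely to affect four peptides equally. We do need to define what we are counting, since red cells contain frataxin isoform E. Shared peptides report total frataxin, whereas the mature N-terminal peptide reports only that form, so we should not average the two kinds.

We should therefore measure about 3 ng/mL in patients and 12 ng/mL in controls. Patients should read about one quarter of the control value, a difference of about 9 ng/mL.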